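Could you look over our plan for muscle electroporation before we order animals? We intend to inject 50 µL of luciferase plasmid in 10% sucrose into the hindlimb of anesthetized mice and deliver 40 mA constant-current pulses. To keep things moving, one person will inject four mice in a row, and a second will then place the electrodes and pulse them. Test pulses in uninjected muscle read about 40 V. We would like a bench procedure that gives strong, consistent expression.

Your voltage reading arises because the stimulator supplies whatever voltage drives the set current through the tissue: V = I/G, where G is conductance. Sucrose carries almost no current, so injecting it lowers G and strengthens the local field, initially by nearly twofold.

That benefit is brief, probably because ions enter the bolus while the fluid disperses. Even with 50 µL, expect roughly 40% of the conductance drop to be gone in a minute, and all of it in five. One minute of waiting can halve expression. Your queued mice would still glow, so you might never notice the loss. The essential change is to pulse each mouse immediately after its own injection.

1. Measure each muscle's baseline with your working electrodes and settings. Your test values give 40 mA/40 V = 1.0 mS.
2. Arm the stimulator before injecting, and make sure it can supply about twice the baseline voltage, here 80 V.
3. Mount the electrodes on the injection needle, or arrange them so they barely need moving.
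4. Inject, center the electrodes in the bolus and fire. Write down the delay in seconds and match it across animals.
5. Capture voltage and delivered current, and calculate G_pulse = I/V. With unchanged geometry, the relative field is about G_baseline/G_pulse. Electrode interface effects make this an estimate.
6. If conductance has not fallen, assume no gain, and look for a slow start, misplaced electrodes or leakage.
7. Pilot delays of zero, one and five minutes in separate muscles, measuring conductance and luciferase. The timings above rest on limited evidence and may shift with volume, perfusion and geometry.
8. If some delay is unavoidable, choose the current from the conductance at that delay, using I = G × V for the voltage you want.

Do not use saline-injected muscle as your baseline. Saline raises conductance, which would exaggerate your apparent gain.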